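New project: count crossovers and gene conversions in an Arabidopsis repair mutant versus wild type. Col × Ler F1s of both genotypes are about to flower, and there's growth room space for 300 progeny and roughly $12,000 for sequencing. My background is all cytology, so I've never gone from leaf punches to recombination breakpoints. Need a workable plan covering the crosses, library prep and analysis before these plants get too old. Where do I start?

Let both F1s self, and freeze leaves from them and their parents. Each F2 reports two meioses. Also backcross to Col if you need sex-specific rates, and collect extra seed if mutant fertility is low.

Grow 144 F2s per genotype, extract DNA in plates using CTAB, and make indexed Tn5 libraries. Sequence paired 150-base reads at 1 to 2x, allowing roughly $6,000 pending quotes. Align with BWA, count alleles at established Col/Ler SNPs, and call crossovers with TIGER or RTIGER.

Shallow sequencing misses gene conversions, so spend the remainder on the parents, F1s and about 15 F2s per genotype at 40x, plus Sanger validation. Even at that depth, genotyping errors at a few neighbouring SNPs can mimic conversions, so count short tracts only once confirmed. Detectable conversions are scarce, so expect to resolve only large differences. If they're your priority, price PacBio HiFi on F1 pollen instead, and collect it now.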